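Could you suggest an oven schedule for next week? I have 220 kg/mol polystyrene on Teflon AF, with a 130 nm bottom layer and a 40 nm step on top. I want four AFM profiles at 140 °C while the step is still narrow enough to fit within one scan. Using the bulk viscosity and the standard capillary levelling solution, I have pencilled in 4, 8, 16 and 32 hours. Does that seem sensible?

Start with about 0.5, 1, 2 and 4 hours, because the standard solution omits wall slip. Levelling suppresses slip relative to dewetting, yet above roughly 100 kg/mol the slip length on your coating still plateaus at b ≈ 300–350 nm. Monomer size times monomers per entanglement sets that scale, while tens of nanometres describes short chains only. Your base plus half the step is h₀ = 150 nm, so expect a speed-up of 1 + 3b/h₀, nearly eightfold. Anneal a twin on bare silicon to fix surface tension over viscosity, then fit b alone.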